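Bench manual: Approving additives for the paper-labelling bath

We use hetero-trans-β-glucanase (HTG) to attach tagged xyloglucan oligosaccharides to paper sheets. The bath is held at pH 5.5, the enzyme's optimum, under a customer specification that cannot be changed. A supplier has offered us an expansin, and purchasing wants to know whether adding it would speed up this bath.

A hasty verdict of "inactive expansin" would overstate a negative result, since stimulation can disappear at HTG's optimum yet emerge at other pH values. That matters when other values are relevant. This bath only runs at 5.5, so the ordinary comparison is right.

1. Run triplicates with expansin or matched buffer at pH 5.5, to reproduce production conditions.
2. Sample while incorporation is linear, wash, and subtract inactivated-enzyme blanks, so the signal reflects grafting rate.
3. Decide from the rate difference, because a gain at another pH could never benefit this bath.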